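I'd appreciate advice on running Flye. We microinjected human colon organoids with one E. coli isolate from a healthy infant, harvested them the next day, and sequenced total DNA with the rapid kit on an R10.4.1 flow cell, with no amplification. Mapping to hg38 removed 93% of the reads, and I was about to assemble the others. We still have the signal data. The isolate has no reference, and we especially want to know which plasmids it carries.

Add one selection before Flye. The unmapped 7% will include human repeats, which can form false plasmids and entangle real contigs. Your bacterial reads are recognisable by Dam 6-methyladenine, even without a reference.

1. Repeat basecalling with an R10.4.1 6mA model, retaining the MM and ML tags.
2. Replace hg38 with T2T-CHM13, including mitochondria, and reserve the human reads as controls.
3. Locate Dam sites within each read. Label those above 0.8 probability methylated and those below 0.2 unmethylated.
4. Most importantly, keep only unmapped reads with three or more labelled sites, of which at least half are methylated. Shift this tentative cutoff so that nearly all human controls fail.
5. Calculate coverage as kept bases over roughly five megabases, then give Flye those reads.

Trust a circular contig only if it is methylated and does not match human repeats. Tiny plasmids may be filtered out, so check rejected reads and use PCR before ruling one out. The benefit is not established for R10, so also assemble all unmapped reads and a size-matched random subset for comparison.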